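## Integration-site analysis can hide a dominant clone

When you track clone abundance by sequencing vector integration sites, routine filtering can make a dominated sample look polyclonal. In lentivirus-transduced HL60 cells analysed with an adapted INSPIIRED pipeline, a 95% BLAT identity cutoff can almost erase a real site, even one making up three quarters of the sample. Separately, shear-length counts can report such a clone at about half the sample, despite maximum-likelihood correction.

## Why reads vanish and counts fall short

The site disappears because its reads score below the cutoff. One possible explanation is that its flanking DNA differs from the reference. Another is technical, such as untrimmed bases or read errors. Shear-length counts probably fall short because large clones exhaust the available fragment lengths.

## Recovering and counting the clone

Refilter the same alignments at 95%, 80% and no cutoff, and inspect any site whose abundance jumps. Removing the cutoff restores the site, though only partly in mixtures, and adds noise and run time. Steady results rule out only the cutoff, as this pipeline can largely miss a real site at every setting.

For better recovery, use IS-Seq with its mapping-quality threshold at 0. It combines BWA alignment, an exact match of the first three genomic bases, an optional 60 bp minimum match, and merging within 7 bp. The gain belongs to the whole package, including libraries designed for it, so copy it before varying its parts.

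Even then, count large clones by raw reads or linker unique molecular identifiers (UMIs; two random 6 nt blocks around an exactly matched GTAAGG anchor). In 50–75% mixtures, both come much closer than shear lengths, though expect up to about ten percentage points of shortfall. Prefer UMIs, because uneven PCR can bias reads.

Test your settings on a single-copy clone mixed into polyclonal DNA at 100%, 75%, 50%, 10%, 1% and 0%, using 250 or 500 ng. A shear-length fraction far below the read fraction suggests saturation or PCR bias, and the known mixtures show which count is closer. A passing control cannot guarantee that other sites pass.

## Where the defaults still work

The 95% cutoff works for most HL60 clones and often beats looser settings. On its own libraries, INSPIIRED is about as accurate as IS-Seq. At 1–10% abundance, shear lengths usually beat UMIs. Check first in primary cells, patient samples, other lines, other DNA inputs and clones between 10% and 50%.

Before reporting that no clone dominates, compare cutoffs, pipelines and counting methods. Keep the defaults if the leading sites hold steady, and otherwise use IS-Seq with UMI or read counts.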